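## Acetone cleanup can hide histone H1

When you prepare intact histones for top-down mass spectrometry, you might expect acetone precipitation to remove detergent and return every histone unchanged. From basic detergent buffer, it leaves H1 undetectable and favors H4. The spectra also show satellite peaks spaced +98 Da from the expected protein signal. These appear after both 4 hours on ice and 2 minutes at room temperature. The evidence is a single unquantified comparison.

Acetone probably modifies the protein chemically under basic conditions, but the satellites could instead be noncovalent sulfate or phosphate adducts. Why H1 goes missing isn't established. It might fail to precipitate or redissolve, or be lost while the sample is concentrated beforehand.

These problems occur with calf thymus histones dissolved in gel-elution buffer containing 0.1% detergent and 50 mM ammonium bicarbonate at pH 9. Whether they extend to actual gel eluates, cell-derived histones, or neutral, acidified or salt-supplemented precipitations isn't established, so check before trusting acetone there. For routine cleanup of proteins that you already know it recovers unchanged, acetone is still appropriate.

## Precipitate with trichloroacetic acid

Use trichloroacetic acid (TCA) instead. Whatever causes the acetone problems, TCA retains H1, and it performs similarly with SDS and dodecyl maltoside. Its recovery favors H1, so do not read the resulting histone ratios as those of your original sample. Chloroform/methanol/water precipitation and spin gel filtration are poor substitutes because they lose much of some histones.

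Add 33 µL of 100% (w/v) TCA dropwise to 100 µL of sample, giving about 25%. Incubate on ice for 30 minutes, then spin at 10,000 g for 10 minutes at 4°C.

Rinse the pellet twice with 500 µL of ice-cold acetone, spinning at 16,000 g for 5 minutes at 4°C each time, and then air-dry it. The cleanup is working if the pellet redissolves and the spectra show any H1 you started with, without +98 Da satellites.

TCA also works on gel eluates. Expect to recover about half or more of the protein in each fraction after extraction and precipitation.

## Choosing a cleanup for your histones

If you want to keep using acetone, split one H1-containing sample between acetone and TCA. Compare the input, pellets and supernatants on a gel, and examine both redissolved pellets by intact mass spectrometry.

If both methods lose H1 or produce satellites, examine shared reagents and handling, including the acetone wash. If neither does, acetone is acceptable for your sample. If only acetone does, or if you skip the comparison, use TCA.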